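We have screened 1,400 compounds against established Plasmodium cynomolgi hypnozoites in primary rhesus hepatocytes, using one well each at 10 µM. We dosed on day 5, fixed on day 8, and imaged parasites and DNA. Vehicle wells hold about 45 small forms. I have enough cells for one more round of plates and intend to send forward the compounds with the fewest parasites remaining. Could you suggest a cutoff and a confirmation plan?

Send forward two groups: the clean hits, and the compounds that damaged the hepatocytes, even where parasite numbers never fell. A hypnozoite leaves your count only once it is cleared, and clearance appears to need a healthy host. A selective compound that is toxic at 10 µM can therefore look inactive, and your ranking would discard it.

1. Count host nuclei in every well from the DNA channel.
2. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control). Nigericin at 200 nM suits P. vivax, but verify it in your cells.
3. Advance nontoxic compounds exceeding about 75% inhibition.
4. Retest everything with roughly 20% or greater nuclei loss, whatever its parasite count. Since cells are scarce, start at 1 and 0.1 µM. Expect most to be nonselective.
5. Confirm candidates with about twelve threefold dilutions from 50 µM, in duplicate. Count nuclei again, because single wells often miss toxicity and HepG2 data predict it poorly.
6. Determine CC20, the concentration causing 20% nuclei loss, or report a bound. Where counts fall and then climb as toxicity begins, leave the toxic, rebounding points out of the sigmoid fit but show them on the plot. Including them can understate maximum inhibition and distort the EC50.
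7. Accept only reproducible inhibition at doses with no nuclei loss. Reductions accompanied by even 15–20% loss can be nonspecific, and a threefold gap between toxicity and parasite EC50s is not sufficient.

If counts climb while the host looks intact, check precipitation, dispensing and segmentation. Give suspected slow-clearing compounds, such as relatives of primaquine, a readout at days 12–20.

This rebound is known from one P. vivax platform, its mechanism is unproven, and the yield of such retesting is unknown. Your own dilution curves will show whether P. cynomolgi behaves the same way.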